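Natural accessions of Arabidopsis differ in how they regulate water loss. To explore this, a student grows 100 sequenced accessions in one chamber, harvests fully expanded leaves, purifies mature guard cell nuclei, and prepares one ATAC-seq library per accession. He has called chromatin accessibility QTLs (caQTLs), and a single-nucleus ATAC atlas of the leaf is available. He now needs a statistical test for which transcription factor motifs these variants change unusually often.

Start from how the caQTL list is generated. Suppose a factor causes a share s of the caQTLs in one cell type's regions by changes to its motif, while any other SNP alters that motif by chance with probability b. The altered fraction among those caQTLs is s + (1 − s)b, which exceeds the control rate by s(1 − b).

Now add caQTLs from cell types lacking the factor, until the original ones form a share w of the list. With b unchanged, the excess falls to ws(1 − b). In whole leaves, w could be small. Confining both caQTLs and controls to each cell type's atlas regions would then restore the contrast.

The student's nuclei all come from mature guard cells, so w is already about 1 and there is no lost contrast to restore.

He should therefore pool as usual. For each motif, he scores both alleles, classifies SNPs as altering or not, and compares all caQTLs with tested, non-associated peak SNPs by Fisher's exact test, adjusting for the number of motifs.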